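A biochemist splitting ribosomes with EDTA would naturally assume that each ribosomal protein stays with its subunit. But withdrawing magnesium also loosens the RNA and releases some proteins. The standard marker RPS10 moves into light fractions, as though it had never belonged to a ribosome.

A microbiologist likewise expects protease added to whole bacteria to digest only surface proteins. Yet an engineered protein can apparently make the envelope leaky, so internal protein disappears too, while an anchored control survives, possibly because it is less accessible. Each treatment reaches past its target and takes the most vulnerable components first.

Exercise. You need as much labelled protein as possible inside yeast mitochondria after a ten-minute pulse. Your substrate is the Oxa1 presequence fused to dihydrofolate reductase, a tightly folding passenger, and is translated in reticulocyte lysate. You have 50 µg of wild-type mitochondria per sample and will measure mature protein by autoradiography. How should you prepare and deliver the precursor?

Solution. The tight fold invites ammonium sulfate precipitation followed by 8 M urea, but a denaturant cannot confine itself to one domain. Unfolding the passenger corresponds to splitting the ribosome, and lysate factors on the presequence correspond to the released proteins. Like the anchored control, the labelled chain survives and gives no warning. With Oxa1's strong presequence, import falls, probably because those factors are lost.

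Therefore leave the precursor in its lysate, without precipitation or urea. Do not predilute it, since it aggregates within ten minutes at 30°C when diluted a hundredfold. Prewarm the mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH, add lysate last and mix at once. Titrate until the protease-protected signal plateaus.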